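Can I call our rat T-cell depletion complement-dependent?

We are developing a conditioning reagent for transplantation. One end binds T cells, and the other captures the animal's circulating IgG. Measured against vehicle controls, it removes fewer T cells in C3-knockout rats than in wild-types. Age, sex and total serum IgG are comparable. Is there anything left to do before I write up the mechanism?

**Best answer:** Give both genotypes, vehicle controls included, the same batch of polyclonal IgG before dosing, and see whether the gap survives. Pilot the amount for rats, and avoid monoclonals, which risk fatal reactions.

Your reagent borrows host antibody, and lifelong C3 deficiency may change the subclass mix even when totals match. That alone could explain your result.

Within each supplemented genotype, calculate depletion as 1 − (treated count / mean vehicle count). A persistent gap makes a direct role more plausible. If it closes, C3 is not required under those conditions, although a modest contribution could be masked.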